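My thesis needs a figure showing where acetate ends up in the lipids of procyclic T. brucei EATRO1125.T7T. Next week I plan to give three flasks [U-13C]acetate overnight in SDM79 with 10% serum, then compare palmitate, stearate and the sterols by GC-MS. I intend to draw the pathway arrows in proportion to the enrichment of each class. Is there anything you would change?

Your figure would wrongly show acetate feeding sterols alone. In these cells, fatty acid carbon-13 stays around natural background, although 14C-acetate enters both classes about equally. Label parallel flasks with [1-14C]acetate, separate fatty acid methyl esters and sterols by thin-layer chromatography, and count the bands. Convert the counts using the medium's specific activity, correcting for splitting, loading, time and cell number. Keep GC-MS for identifying the sterols. Size your arrows from the radioactive rates, and state in the legend that fatty acid enrichment was below detection.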